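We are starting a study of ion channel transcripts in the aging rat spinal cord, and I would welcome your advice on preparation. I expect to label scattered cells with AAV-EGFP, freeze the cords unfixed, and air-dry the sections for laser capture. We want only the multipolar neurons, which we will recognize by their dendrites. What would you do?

I would label sparsely with eNpHR3.0-YFP or ChR2-YFP. Free EGFP vanishes as thawed sections dry, whereas these multipass membrane fusions keep outlining cell bodies and dendrites.

Give slides five minutes in air, 30 seconds in each of 75%, 95% and 100% ethanol, and 60 seconds in xylene, then capture immediately by shape. Rat cord is untested, so inspect one processed, unfixed specimen before committing.

Should somata alone prove sufficient, try your EGFP first, with tissue embedded fresh and sections left frozen until you rapidly dehydrate them.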